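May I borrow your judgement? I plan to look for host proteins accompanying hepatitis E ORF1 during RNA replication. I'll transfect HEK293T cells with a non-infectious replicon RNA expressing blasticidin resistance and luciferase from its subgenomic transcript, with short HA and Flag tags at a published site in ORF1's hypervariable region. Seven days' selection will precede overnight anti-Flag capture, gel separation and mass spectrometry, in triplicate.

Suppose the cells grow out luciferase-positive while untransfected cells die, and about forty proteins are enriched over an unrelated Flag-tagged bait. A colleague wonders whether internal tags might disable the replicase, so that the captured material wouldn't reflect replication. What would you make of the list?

I'd take it as a credible list of candidate host proteins associated with ORF1 in cells where the replicon is replicating.

An internal tag could certainly damage a replicase, so let me think through what you'd see if it had. The incoming RNA would still be translated into ORF1. However, blasticidin resistance and luciferase come from the subgenomic transcript, which appears only after the replicase has made a negative strand and transcribed from it. With a dead enzyme, the cells should die along with the untransfected ones. Could leftover input RNA carry them through? That's hard to see, since it decays, is diluted by division and expresses those downstream genes very poorly. You're also delivering RNA, so there's no transfected expression plasmid to sustain resistance.

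Luciferase-positive outgrowth after seven days is therefore itself a functional test of the tagged protein. It also makes structural sense, because the hypervariable region tolerates insertions and these tags are short. They might lower replication efficiency somewhat, but that would mainly cost you yield, and the cells you harvest would still be the ones supporting replication.

The pull-down samples all accessible ORF1 in those cells, so the forty can include both direct and indirect partners. I'd keep the construct, rank the hits by enrichment and consistency across the triplicates, and take the strongest into reciprocal immunoprecipitation and knockdown with a luciferase readout.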